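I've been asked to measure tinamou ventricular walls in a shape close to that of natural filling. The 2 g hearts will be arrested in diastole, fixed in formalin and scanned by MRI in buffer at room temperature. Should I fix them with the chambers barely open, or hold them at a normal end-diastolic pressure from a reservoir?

Distending a delicate chamber before preserving it makes me ask whether the contents will later outgrow it. In small bird hearts frozen with O.C.T. inside, even one stroke volume can tear the right wall, so the fill is kept to half. The probable cause is ice expanding against tissue that can no longer yield.

That requires freezing, and my hearts stay in liquid from dissection to scan. The reservoir sets the load throughout fixation, which is the standard way to preserve chamber shape. Barely opening the cavities would only leave the walls thicker than in the state I want. I'll fix each ventricle at its normal end-diastolic pressure.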